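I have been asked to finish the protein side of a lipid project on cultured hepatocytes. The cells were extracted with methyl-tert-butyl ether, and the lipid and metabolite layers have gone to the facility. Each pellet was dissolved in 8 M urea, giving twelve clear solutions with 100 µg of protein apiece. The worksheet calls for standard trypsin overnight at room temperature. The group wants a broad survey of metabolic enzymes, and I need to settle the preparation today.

A mass spectrometer sees only the peptides that are recovered, so cleavage statistics say nothing about protein that stays behind. I should therefore ask whether trypsin can reach my protein.

That is a concern when butanol/acetonitrile has aggregated protein onto unmodified silica beads. There, a room-temperature overnight digest can show very few missed cleavages while giving a short protein list. Heat-stable rapid trypsin at 60 °C for 40–60 minutes can find roughly a quarter more proteins. Poor access to the aggregates is the likely reason, although that is unproven.

My pellets are already dissolved in urea, and there are no beads. Overnight digestion works well on such material, so I will follow the worksheet.

After reducing and alkylating, I will dilute the urea to 1 M with digestion buffer. Each tube gets 2 µg of standard trypsin, which is 1:50 by mass, and stays at 23 °C for 14 hours. Tomorrow I will acidify, desalt and inject, then review identifications, coverage and replicate agreement as I normally do.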